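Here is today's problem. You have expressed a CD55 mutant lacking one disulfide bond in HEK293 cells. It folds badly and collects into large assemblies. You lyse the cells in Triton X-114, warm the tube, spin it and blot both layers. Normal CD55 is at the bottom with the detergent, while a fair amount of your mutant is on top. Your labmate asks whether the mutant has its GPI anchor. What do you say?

Answer "only some of it does," and you may have just counted anchored molecules as anchorless. We think aggregates can wrap up their own lipid so that the detergent never meets it.

So start over, and this time take the aggregates apart first. Mix your lysate one to one with six molar guanidine and wait forty-five minutes, before you separate any layers.

Now you want to clip the anchor with the phospholipase PIPLC. Can you just dilute to half molar and add it? You may well see no shift, and be fooled a second time. Instead, dilute, warm and spin, and throw away the top layer. Most of the guanidine goes with it, while your protein stays concentrated below. Dilute that droplet twelvefold, chill it clear, and incubate with and without enzyme. Separate once more and look for the detergent band to fade with PIPLC. That is your evidence for an anchor.

The enzyme's exact tolerance is uncertain, so probe for one of the cell's own anchored proteins too. If that stays put, wash again and check your enzyme.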